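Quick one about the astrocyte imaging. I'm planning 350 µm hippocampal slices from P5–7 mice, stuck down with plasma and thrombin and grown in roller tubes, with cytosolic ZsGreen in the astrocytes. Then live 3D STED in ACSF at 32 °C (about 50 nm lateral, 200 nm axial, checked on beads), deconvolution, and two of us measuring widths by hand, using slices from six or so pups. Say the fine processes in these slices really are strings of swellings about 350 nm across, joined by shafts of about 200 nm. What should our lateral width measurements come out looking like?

I'll start with the scale of the structures relative to the blur. Shafts of 200 nm are four times the lateral resolution, and swellings are seven times. Adding widths in quadrature as a rough guide gives about 206 and 354 nm, so broadening is slight. A filled, rounded profile can also read roughly 10% below its true diameter at half maximum, which pulls the other way.

I do wonder whether bead resolution will hold in living tissue, where aberrations grow with depth. However, roller cultures thin considerably, and even 100 nm resolution would give only about 225 and 365 nm by the same estimate. Resolution would have to deteriorate severalfold to obscure the pattern, which is unlikely near the surface. The 200 nm axial blur may merge occasional overlapping processes, but it shouldn't distort isolated ones much laterally.

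I also wonder whether culturing or ZsGreen expression could change astrocyte shape. That matters for extrapolating to intact brain, but the premise is that these slices really contain those structures, so it doesn't affect how accurately they are measured. Cytosolic label should fill both swellings and shafts, although the shafts will be dimmer.

I therefore expect the measurements to recover the beaded pattern, with swellings centered near 350 nm and shafts near 200 nm, give or take a few tens of nanometers. The distributions will probably overlap somewhat but have clearly different centers, well above the resolution limit. I'd have both measurers use full width at half maximum, perpendicular to the process.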